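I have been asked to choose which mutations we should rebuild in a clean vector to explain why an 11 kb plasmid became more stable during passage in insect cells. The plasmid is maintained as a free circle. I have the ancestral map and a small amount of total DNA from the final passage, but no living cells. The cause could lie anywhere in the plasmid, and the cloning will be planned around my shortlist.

Reads from a sample this scarce come from PCR copies, whose ends are made of the primers themselves. If I amplify outward from adjacent sites, about 50 bases will look ancestral whatever happened there, and my shortlist could miss the cause.

I will therefore face the primers inward in unique sequence, with 130 bp between their 5′ ends. My instinct says the little product will take over, but PrimeSTAR GXL also makes the whole circle plus that span, nearly as well as it would with outward primers. Both sites then recur inside the molecule.

I will put a nanogram of extract into 10 µL with GXL buffer, 0.25 U enzyme, 200 µM dNTPs and 0.25 µM of each primer. The program is 98°C for 30 seconds, followed by 30 rounds of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, extended if the upper band is faint.

I will excise and sequence that band, remove terminal primers and join the repeated ends. Only reads running beyond a primer's 5′ end count for its site. Detection there is inferred from geometry, so mixed calls need a separate PCR. Differences from the ancestor then become my candidates.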